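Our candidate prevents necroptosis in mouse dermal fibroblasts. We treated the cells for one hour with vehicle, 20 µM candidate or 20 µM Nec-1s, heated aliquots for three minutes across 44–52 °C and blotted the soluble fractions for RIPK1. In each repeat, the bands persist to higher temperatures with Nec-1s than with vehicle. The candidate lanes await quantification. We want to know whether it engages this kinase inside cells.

Cellular melting curves can mislead when a known binder fails to move them. That happens with GSK′872 and endogenous RIPK3, whose binding questions are therefore settled with recombinant protein. Here the target is mouse RIPK1 and Nec-1s stabilizes it, so the standard analysis applies.

1. Quantify unsaturated bands, subtract background and normalize each series to its lowest-temperature sample.
2. Fit a descending sigmoid for each treatment in each repeat, taking the midpoint as the apparent melting temperature, Tm.
3. Calculate ΔTm = Tm(treated) − Tm(vehicle) within each repeat. Report the mean and spread for both the candidate and Nec-1s.
4. Interpret reproducible stabilization by the candidate as evidence of cellular RIPK1 engagement. If its curve matches vehicle, report no detectable engagement at 20 µM after one hour. The responding control shows that these samples could reveal stabilization.

The existing blots are sufficient for this analysis. The conclusion will concern RIPK1 in these fibroblasts and will make no claim about selectivity over other kinases.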